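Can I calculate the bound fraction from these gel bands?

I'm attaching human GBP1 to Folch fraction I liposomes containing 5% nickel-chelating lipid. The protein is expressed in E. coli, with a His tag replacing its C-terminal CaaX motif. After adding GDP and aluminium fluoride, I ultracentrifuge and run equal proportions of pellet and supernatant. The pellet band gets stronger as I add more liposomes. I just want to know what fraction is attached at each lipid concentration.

Yes, ordinary co-sedimentation analysis is appropriate. Measure the background-corrected pellet and supernatant bands, P and S, within the linear range of your stain, and calculate P/(P + S). Subtract the fraction that pellets in the routine protein-only blank, then plot the result against lipid concentration. Repeat with independent mixtures, and make sure your spin brings down the vesicles.

The GBP1 preparation that makes pellets misleading is the farnesylated one. Once activated, it can cluster its lipid tails inside discs and stacks that sediment by themselves. These are the main product beside Folch liposomes, even with supplementary phosphatidylserine or PI(4,5)P2, whereas brain polar extract or Folch plus 25% cholesterol favours binding. Not all groups see the same pattern, so anyone using that form should verify their lipids by FRET and electron microscopy.

Your construct has no CaaX motif and therefore carries no farnesyl group to drive that polymerisation. Its anchor is the His tag binding the nickel lipid. Keep your Folch mixture and read the lipid-dependent increase in the pellet as attachment.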